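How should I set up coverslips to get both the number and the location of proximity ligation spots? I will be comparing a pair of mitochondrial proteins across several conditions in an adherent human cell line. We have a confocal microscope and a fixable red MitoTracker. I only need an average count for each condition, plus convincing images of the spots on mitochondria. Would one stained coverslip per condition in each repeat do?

Use two, and leave the one you count unstained. Hands-on experience says to expect fewer spots after MitoTracker loading, with no established size for the loss. It comes from CM-H2XRos with green Duolink detection of one protein pair in HCT116 cells, but don't assume your combination is safe. The dye could be affecting amplification, or the gap could reflect stained cells being viewed in one plane and unstained ones in full projection. Two sets are a practical hedge either way, though they have not been demonstrated to give better numbers.

**Prepare the cells.** Seed both sets at once for every condition. You also need dye-free negatives with a primary antibody omitted, and preferably cells that lack one of the proteins. Incubate only the live cells meant for pictures with MitoTracker Red CM-H2XRos at 500 nM for 30 minutes.

**Run the assay as one batch.** Use 4% paraformaldehyde to fix and 0.1% Triton X-100 to permeabilize. Follow with blocking, primaries overnight, PLUS and MINUS probes, ligation, amplification and DAPI mounting.

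**Get your numbers.** Take z-stacks covering the entire thickness of the unstained cells and collapse them into maximum projections. Pick a threshold on the negatives and keep it for all conditions. Your average is total spots divided by the number of nuclei.

**Get your pictures.** Merge the spot and mitochondrial channels in single slices of the stained cells. A projection would suggest overlap between objects at different heights.

**Account for mitochondrial abundance.** Extra mitochondria can bring extra spots, so measure dye volume or immunostained area. Choose immunostaining when membrane potential varies between conditions, as it controls dye uptake. When abundance differs, add mean spots per cell divided by mean content per cell to your report.

Since averages are all you need, go with parallel sets and plot only the dye-free counts.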